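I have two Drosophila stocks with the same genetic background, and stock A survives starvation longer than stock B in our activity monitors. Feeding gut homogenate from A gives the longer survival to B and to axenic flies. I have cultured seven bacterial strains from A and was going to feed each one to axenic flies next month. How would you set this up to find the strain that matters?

Starvation times arise from reserves built up while flies and their microbes share food, and those microbes often live on each other's products. Your homogenate transferred all of these relationships at once. A single strain may do nothing without companions that are absent from axenic flies and possibly from B.

I would therefore screen in stock A itself.

1. Find an antibiotic that removes the survival advantage. Sequence to confirm that it depletes your candidates but leaves part of the community.
2. Check that the advantage stays absent on drug-free food for the full experiment.
3. Stop the drug and feed each strain to separate vials of treated A flies.
4. Include untreated A and antibiotic-only A, both given vehicle, plus treated A given all seven strains.
5. Score survival as (strain − antibiotic-only) / (untreated − antibiotic-only).

Save the axenic flies for asking whether hits work alone. The design has only narrow support, from mice, so your pilot matters. Should no drug suppress the trait durably, feed B pools and leave-one-out mixtures, and draw no conclusion from single-strain negatives.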